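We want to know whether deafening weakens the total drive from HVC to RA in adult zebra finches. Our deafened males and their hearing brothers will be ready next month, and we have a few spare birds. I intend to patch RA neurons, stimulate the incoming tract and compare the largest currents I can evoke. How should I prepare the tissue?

Most people would cut straight parasagittal slices, since HVC and RA lie similarly far from the midline. Their axons need not stay in that plane, however, and severed fibers subtract from the total you want. Instead, glue each hemisphere dorsal side down on a ramp of about 26° and cut at 300 µm. Support for this angle is limited, so use your spare birds to compare flat and tilted hemispheres. Choose the plane giving larger maximal currents with similar single-fiber currents, then use it for deafened and hearing birds alike.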